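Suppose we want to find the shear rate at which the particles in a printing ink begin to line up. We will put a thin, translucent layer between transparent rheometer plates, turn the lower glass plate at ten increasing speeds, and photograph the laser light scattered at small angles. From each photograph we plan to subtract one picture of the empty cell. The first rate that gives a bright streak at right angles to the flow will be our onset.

Now, domains stretched along the flow do give that streak. But the apparatus can draw a similar one with no ink in it, and that streak can come and go as the glass turns. Take your one background picture at a clear position, and a later position may hand you an onset that has nothing to do with ink.

So before loading, film the empty cell through one whole revolution, with the beam position, polarizers, exposure and gain you will use for the ink. This is the step that matters most.

If you see streaks, try cleaning the optics, since dirt may be responsible, or try capturing frames only at a clear plate position. Then film the empty revolution again and rerun one ink sample to see whether its pattern changes.

Should streaks persist, one option is to exclude the sectors they cover before plotting intensity against azimuth. Use the same sectors and scattering-vector band at all ten rates, and report the excluded angles. Notice the price: your onset signal lies in those very sectors. Quote an onset only from a reproducible streak at plate positions that are clear when empty.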